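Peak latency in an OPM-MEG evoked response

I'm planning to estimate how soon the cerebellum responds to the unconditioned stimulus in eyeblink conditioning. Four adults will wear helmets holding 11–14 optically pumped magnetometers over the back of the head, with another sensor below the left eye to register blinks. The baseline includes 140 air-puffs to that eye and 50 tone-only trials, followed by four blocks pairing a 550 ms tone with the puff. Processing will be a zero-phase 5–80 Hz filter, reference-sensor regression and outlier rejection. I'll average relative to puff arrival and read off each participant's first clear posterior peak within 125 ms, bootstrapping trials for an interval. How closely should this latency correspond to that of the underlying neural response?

The measured peak could differ from the neural peak if another source overlaps it or if the recording chain shifts it. The obvious competing source is the blink, which is locked to the puff and survives averaging. Eyelid muscle activity begins within a few tens of milliseconds, with lid movement peaking at roughly 100 ms or later.

The posterior sensors, however, are roughly 18–20 cm from the eye, compared with 2–3 cm for the facial sensor. Falloff between the inverse square and inverse cube gives attenuation of very roughly fifty to several hundred times. A 10 pT blink would thus leave tens of femtotesla, perhaps up to 200, before filtering, against a plausible few hundred for a nearby neural source. The 5 Hz high-pass removes much of the slow ocular field, while unrectified muscle activity largely cancels across trials. The remainder would have to rival the neural signal to displace its peak substantially, which is unlikely for a clear early deflection. The eye channel provides a direct waveform comparison.

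Timing shifts are also small. Air travel through tubing can take tens of milliseconds, but alignment to puff arrival removes that delay. A typical magnetometer bandwidth of 100–150 Hz adds a lag of a few milliseconds at most. Zero-phase filtering adds no delay, although it spreads the waveform in both directions and can produce small side lobes. That would matter for onset estimates, but the main peak of a response lasting 20–40 ms should barely move.

The measured latency should therefore correspond closely to the peak of the underlying population response, probably within roughly 5 ms for a clear deflection. The 140 baseline puffs reduce random noise about twelvefold, and the bootstrap will show the remaining sampling uncertainty, though not the small fixed sensor lag. The result should be reported as peak latency, since neural activity begins somewhat earlier.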